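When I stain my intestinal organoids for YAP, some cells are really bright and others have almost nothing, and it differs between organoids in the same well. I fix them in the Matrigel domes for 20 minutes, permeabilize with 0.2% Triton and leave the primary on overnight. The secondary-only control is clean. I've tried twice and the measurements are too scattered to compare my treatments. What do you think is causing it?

My best bet is uneven fixation and antibody penetration through the Matrigel, on top of real YAP variation.

- Poor access gives dim organoids deep in the dome. Release them with cold Cell Recovery Solution for 20 to 30 minutes, fix in 4% PFA for 30 to 45 minutes, permeabilize in 0.5% Triton for an hour, and rock in primary for 24 to 48 hours at 4°C. Release can shift YAP, so keep timing identical and compare against thin domes fixed in place.
- Real variation is likely when neighbouring cells differ. YAP varies around symmetry breaking and falls with differentiation, so match seeding density, organoid size and time since passage and feeding.
- Imaging depth dims cells farther from the objective. Measure at a consistent depth or clear with fructose-glycerol.

To tell these apart, co-stain with an antibody that should be uniform, such as E-cadherin. If it's patchy where YAP is, suspect access. If DAPI fades with depth too, suspect optics. If both are even, the variation is probably biological. Your secondary-only control can't test any of this.

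For treatments, compare nuclear to cytoplasmic YAP ratios, averaging per organoid across about 20 organoids per condition, with three independent cultures as your replicates. If scatter still swamps the effect, use qPCR for the YAP targets CTGF, CYR61 and ANKRD1.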